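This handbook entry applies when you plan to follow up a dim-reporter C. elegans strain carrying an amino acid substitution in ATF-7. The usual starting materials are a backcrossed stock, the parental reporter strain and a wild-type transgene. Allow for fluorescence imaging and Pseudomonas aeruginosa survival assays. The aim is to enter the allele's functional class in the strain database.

1. Leave the class blank even if the allele is recessive and rescuable. P58S is both, yet actively represses targets. It probably escapes a phosphorylation that would turn it into an activator.

2. Put mutant and parental L4 animals on atf-7 RNAi and empty-vector plates, and score their progeny. This step matters most, because reversal shows that the mutant product causes the defect.

3. Record fluorescence and survival separately. Knockdown restores the P58S reporter but only partly improves its survival, and it worsens wild-type survival. Verify depletion whenever nothing changes.

4. Compare missense homozygotes and missense/null animals with two independent nulls, including wild type and each allele over wild type. A simple loss should be no worse than a null.

5. Measure endogenous targets in nulls and wild type after 4 hours at 25°C on the pathogen or E. coli. Resting levels alone miss the null's induction defect.

6. Cross the null into a pmk-1 null. Restored basal expression, reversed by adding back ATF-7, reveals repression by the normal protein.

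7. Enter gain of function if knockdown reverts the allele and it is worse than the nulls. Enter loss if verified knockdown does not revert it and it is no worse. Otherwise, keep the field blank.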